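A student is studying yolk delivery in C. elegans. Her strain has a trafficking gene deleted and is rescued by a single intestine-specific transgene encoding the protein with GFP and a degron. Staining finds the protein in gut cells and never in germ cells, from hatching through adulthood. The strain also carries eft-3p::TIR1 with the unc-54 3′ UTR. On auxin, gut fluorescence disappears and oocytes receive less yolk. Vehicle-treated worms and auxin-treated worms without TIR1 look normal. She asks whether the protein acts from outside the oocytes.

Start with what produces the data. Degradation requires tagged protein and active TIR1 in the same cell. For any tissue, therefore:

Amount lost = starting amount × fraction degraded.

An auxin phenotype can originate wherever this product exceeds zero. For a protein shared by soma and germ line, the germline term cannot be assumed to vanish, since eft-3p::TIR1 can drive substantial degradation there despite its somatic design. Experience varies across labs, so anyone with such a target should measure it in germ cells and compare germline-only with single-tissue somatic depletion.

Now insert this student's facts. The native gene is deleted, the only copy is expressed in the intestine, and germ cells lack the protein throughout treatment. Their starting amount is zero, so their loss is zero whatever TIR1 does there.

Only somatic loss remains, and her controls exclude auxin or the tag alone as the cause. She should quantify oocyte yolk in treated and control animals as usual and conclude that, in this strain, the protein promotes yolk accumulation from outside the germ line.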